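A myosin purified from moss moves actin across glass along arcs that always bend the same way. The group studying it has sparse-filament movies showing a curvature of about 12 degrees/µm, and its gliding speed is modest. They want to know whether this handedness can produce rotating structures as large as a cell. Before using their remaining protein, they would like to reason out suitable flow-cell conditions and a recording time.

Patterns in these movies arise from three influences. Perfusion aligns filaments, motors turn them, and collisions make neighbours travel together. Each sets part of the procedure.

Turning sets the scale. A filament turning κ degrees/µm completes a circle in 360/κ µm, giving a diameter of 360/(πκ), or 115/κ µm. First raise the motor loading until κ plateaus. If it stays at 12, expect any rings to be roughly 10 µm across or larger.

Collisions set the density, which matters most. Isolated filaments only circle, so some crowding is necessary, and collective motion begins around 5–20 filaments/µm². Yet filaments must also curve away from the initial streams, which further crowding appears to stabilise. Generous loading therefore delays and suppresses rings long before the glass is full. Aim for about 15 filaments/µm², starting with 2.4 µM unlabelled F-actin and a trace of labelled filaments. If a fraction f is labelled and N are visible in area A, the density is N/(Af).

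Alignment by flow sets the order of addition. Dense actin arriving with ATP favours lasting streams, so bind it without ATP, wash away the excess, and only then supply ATP. Omit methylcellulose at first, since 0.5% or more can unsettle rings.

Speed sets the duration. A fast motor needs about ten minutes for rings to mature, but a slow one may need 60–90. Record from ATP addition for ninety minutes with sparing illumination, and disregard transient loops. Accept rings that remain in place and rotate with the single-filament handedness, allowing about a tenth of their filaments to run backwards.

Persistent streams call for less actin and a check of the wash, whereas independent circling calls for more. The numerical guidance comes largely from one fast myosin, so bracket the density. A motor that curves more weakly may not form rings at all.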